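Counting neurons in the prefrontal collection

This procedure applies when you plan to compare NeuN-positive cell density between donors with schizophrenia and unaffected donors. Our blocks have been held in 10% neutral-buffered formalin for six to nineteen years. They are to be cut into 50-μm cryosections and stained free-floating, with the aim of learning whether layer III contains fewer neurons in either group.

Use mouse anti-NeuN Abcam ab104224 as your first choice. It works after two decades in formalin, whereas rabbit ab177487, though strong at one year, shows hardly any neurons from five years under these conditions. That failure mimics cell loss.

1. Match the diagnostic groups for fixation time, because even successful staining fades.
2. Retrieve antigen in tubes of 10 mM sodium citrate, 0.05% Tween 20, pH 6.0, held in boiling water for 20 minutes. Chill on ice.
3. Label with ab104224 at 1:5,000 for 18 hours at room temperature.
4. Make the label visible with biotinylated anti-mouse IgG, avidin-biotin complex and 10 minutes of glucose oxidase-nickel-DAB.
5. Try this beside your usual antibody before staining the cohort, because outcomes vary among laboratories. Include the longest-fixed blocks, briefly fixed cortex and no-primary controls.
6. If everything is blank, check reagents, since storage cannot explain that. If only old tissue defeats both antibodies, vary antibody, dilution or retrieval.
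7. Retain your usual antibody only if it shows plentiful neurons at both extremes and equals ab104224. When ab104224 reveals more, use it throughout.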